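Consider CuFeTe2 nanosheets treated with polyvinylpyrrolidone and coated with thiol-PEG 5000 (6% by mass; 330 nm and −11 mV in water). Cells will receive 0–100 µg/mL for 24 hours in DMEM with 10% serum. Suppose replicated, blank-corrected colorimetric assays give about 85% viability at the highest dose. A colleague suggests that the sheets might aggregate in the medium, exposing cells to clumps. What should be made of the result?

The suggestion matters if aggregation is likely to be extensive and if it would make the material look safer than it is under these conditions.

Salt causes aggregation mainly by screening the charge that keeps particles apart. At −11 mV, these sheets have little electrostatic protection even in water. Their stability comes chiefly from the hydrated PEG and any retained polyvinylpyrrolidone, and this steric barrier is largely insensitive to the roughly 0.15 M salt in DMEM. Serum proteins that adsorb to exposed patches often add further protection. Dilution makes collisions less frequent, and PEG anchored through sulfur to surface metal should not simply wash off. Some clustering is possible, but there is no particular reason to expect wholesale clumping.

Next, consider which way modest clustering would push the result. Clusters generally settle faster than single sheets, so adherent cells on the bottom of a well would tend to receive more material over 24 hours. Uptake per particle and exposed surface area might fall somewhat, but the cells would still be in contact with the material. To conceal serious toxicity, most of the sheets would have to form clumps that were also far less harmful, and nothing described points to that.

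Finally, the assay asks how cells tolerate this formulation when it is added to serum-containing medium. Any clustering that occurs there is part of that exposure. The 330 nm figure describes the sheets in water, and the viability conclusion does not depend on their keeping exactly that size. Blank correction accounts for background absorbance, and replication supports the estimate.

The result should be taken at face value. The coated nanosheets show low cytotoxicity in these cells over 24 hours at up to 100 µg/mL, with viability about 15% below untreated controls at the highest dose.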